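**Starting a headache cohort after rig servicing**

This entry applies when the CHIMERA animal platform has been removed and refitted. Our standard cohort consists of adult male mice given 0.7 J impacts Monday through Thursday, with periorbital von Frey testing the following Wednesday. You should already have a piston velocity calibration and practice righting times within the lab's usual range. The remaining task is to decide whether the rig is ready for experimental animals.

1. Center the strike over bregma using external landmarks. A shift of about 5 mm forward can leave facial thresholds close to sham.
2. Ink the piston and record each mark. Velocity and righting can both look normal when placement is wrong, since either site causes loss of consciousness.
3. Pilot bregma against sham before committing the cohort. Placement evidence is sparse and defines no safe margin.
4. If righting slows but thresholds hold steady, review the marks before raising energy. Harder hits add injury without correcting the position.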